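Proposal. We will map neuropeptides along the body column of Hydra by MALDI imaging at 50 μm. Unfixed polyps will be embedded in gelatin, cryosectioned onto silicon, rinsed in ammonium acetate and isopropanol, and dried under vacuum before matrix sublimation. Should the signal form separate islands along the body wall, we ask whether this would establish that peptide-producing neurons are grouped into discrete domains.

Review. The inference requires a thin, flimsy sheet to remain continuous through wetting and evaporation. Sheets of that kind can be pulled apart as they dry, probably by the tension of liquid surfaces receding through their pores. Hydra's body wall has only two cell layers, and if it fragmented, a continuous peptide distribution would appear as islands. The method could thus create the domains being sought.

For Hydra this is only a suspicion. In planarians, however, rinsed unfixed sections crack in a desiccator or under nitrogen, enough to disturb 50 μm imaging, whereas supercritical CO₂ drying minimizes the damage and retains localized neuropeptides.

Please try both routes on adjacent sections. Keep one wet with isopropanol all the way into a critical point dryer, purge with liquid CO₂, hold for 4 min above 1200 psi and 31 °C, and depressurize slowly while warm. Dry its neighbour as proposed. Score new cracks against pre-rinse photographs, along with peptide intensity and signal outside the tissue. Real domains should persist in unbroken body wall. If the gaps follow cracks that the CO₂ route avoids, adopt that route throughout.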